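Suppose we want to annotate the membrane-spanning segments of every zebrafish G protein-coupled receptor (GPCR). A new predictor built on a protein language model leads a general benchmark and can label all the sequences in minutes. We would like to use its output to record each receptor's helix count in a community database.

These sequences all share one architecture. A benchmark score, however, averages over many: overall accuracy = Σ(family's share × family's accuracy). A family with a small share can therefore fail almost invisibly. Indeed, some high-scoring predictors miscount about half of one human GPCR set, although results and even rankings vary between labs. It follows that accuracy on zebrafish receptors needs measuring locally, by running several predictors on well-characterized family members. Until the new model passes, we will enter curated annotations, filling gaps with CCTOP, a consensus constrained by experimental evidence.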